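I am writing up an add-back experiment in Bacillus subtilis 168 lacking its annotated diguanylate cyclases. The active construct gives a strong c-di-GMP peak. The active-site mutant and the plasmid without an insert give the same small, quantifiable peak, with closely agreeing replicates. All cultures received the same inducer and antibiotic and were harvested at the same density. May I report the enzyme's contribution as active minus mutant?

Yes. That subtraction misleads when dead cyclase suppresses a pool left in the deletion strain, which sources such as partly intact pseudogenes can supply. Evidence for this is limited and mixed, so each strain needs checking against empty vector. Your insert-free plasmid is that check, and it matches the mutant at a measurable level.

Subtract the mutant mean from the active mean and give a confidence interval from the biological replicates. Show both controls in the figure, and state the growth conditions to which the result applies.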